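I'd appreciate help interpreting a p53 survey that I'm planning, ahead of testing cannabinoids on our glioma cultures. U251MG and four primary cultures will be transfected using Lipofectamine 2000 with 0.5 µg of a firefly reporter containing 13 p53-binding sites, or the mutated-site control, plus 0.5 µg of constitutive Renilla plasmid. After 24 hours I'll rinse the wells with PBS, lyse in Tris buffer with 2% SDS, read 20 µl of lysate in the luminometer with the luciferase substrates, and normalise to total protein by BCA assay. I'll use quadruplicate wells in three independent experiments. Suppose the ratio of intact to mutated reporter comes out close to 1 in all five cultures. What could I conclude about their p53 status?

A ratio near 1 means something only if both reporters give light above background. Poor transfection of primary cultures could prevent that, but the lysis step will defeat the assay however well the DNA gets in. SDS at 2% denatures both firefly and Renilla luciferase, and dilution into substrate will not usefully restore them. Every well will read at about instrument background, and background divided by background is about 1. The BCA assay tolerates SDS, so normal protein values will give no warning.

U251MG carries mutant p53, so its result would look reassuringly correct, and you have no known positive to expose the failure.

Use passive lysis buffer, confirm that raw counts are well above those of untransfected wells, and normalise firefly to Renilla, which also checks delivery in each culture. Include a p53 wild-type line such as U87MG, ideally with and without nutlin-3.

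As planned, you could conclude nothing about p53 status in any of the five cultures, because functional and defective p53 would give the same result.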